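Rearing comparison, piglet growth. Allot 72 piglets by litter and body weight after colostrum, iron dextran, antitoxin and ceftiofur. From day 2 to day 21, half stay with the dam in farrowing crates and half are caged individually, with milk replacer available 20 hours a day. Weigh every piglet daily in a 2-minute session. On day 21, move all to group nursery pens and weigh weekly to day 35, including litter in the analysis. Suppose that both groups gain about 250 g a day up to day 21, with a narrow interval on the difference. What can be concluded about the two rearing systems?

Let's follow a piglet through its day. With the sow, it sleeps in a warm pile, wakes to nurse roughly hourly and competes for a teat. In a cage, it lives alone, drinks when it likes for 20 hours and goes without for four. Then, in either system, we pick it up and weigh it.

Could that handling change the growth we are measuring? The piglet squeals, has a brief stress response and goes back. At worst it misses one of twenty or more feeds, and usually it misses none. Both groups get the same routine and have nearly three weeks to habituate. To hide a meaningful difference, say 25 g a day, those two minutes would have to cost one group a tenth of its growth more than the other. That is implausible, particularly with both growing at a healthy rate.

What is in its stomach when it reaches the scale? A caged piglet may be freshly fed or fasted, while a suckling one is rarely far from a meal. But even a rough 100 g difference in gut fill, spread across 19 days, is only about 5 g a day against a total gain of 4.75 kg.

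The piglet left with the sow may also have less competition once its littermates go. That could help it somewhat, so we should report the number nursing each sow. Still, 250 g a day is ordinary for suckling piglets, so we have a reasonable comparator.

We can conclude that the two systems, as run here, support essentially the same weight gain from day 2 to day 21, within that narrow interval. This compares diet, housing and maternal contact together, in piglets given colostrum and the same medication. It does not establish equal body composition, gut development or welfare. Whether they cope equally well with weaning is for the weights through day 35 to show.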